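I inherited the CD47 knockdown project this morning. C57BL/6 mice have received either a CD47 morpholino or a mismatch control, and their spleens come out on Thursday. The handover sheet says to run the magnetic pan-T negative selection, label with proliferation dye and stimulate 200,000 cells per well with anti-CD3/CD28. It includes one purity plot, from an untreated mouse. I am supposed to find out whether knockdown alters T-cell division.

That plot tells me nothing about knockdown spleens. Our cocktail catches NK cells by CD49b, CD11b and B220, so immature ones lacking those markers will pass through, and CD47 deficiency can enlarge that population. I could be plating fewer T cells in precisely the group I care about. Worse, the stowaways divide in stimulated cultures, more so in knockouts, and I would count them as responders.

So I need CD3, CD4, CD8 and NK1.1 on every mouse, twice. On Thursday I will stain before labeling, with Fc block and a viability dye, saving some unfractionated spleen for gate placement. I will tabulate NK1.1+ cells negative for the three T-cell markers, and chase any sizable unidentified remainder with CD122.

If purity were 80%, I would plate 200,000/0.80, or 250,000 cells. That leaves the contaminants in, so at harvest I will restain and follow the dye in NK1.1-negative CD4+ and CD8+ cells. CD3 will have dimmed by then.

The evidence here is thin, and I don't know how large the bias will be. I will keep ungated numbers alongside and retest any difference on sorted cells.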